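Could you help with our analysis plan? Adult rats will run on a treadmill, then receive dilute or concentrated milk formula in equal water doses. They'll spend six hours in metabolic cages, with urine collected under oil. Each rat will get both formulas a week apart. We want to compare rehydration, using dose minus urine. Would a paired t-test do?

Evaporation is the usual worry with small urine volumes, but your oil covers that.

My concern is that your outcome lumps several fates of water together, which overstates the one you want. Antibody tests for the blood protein ANGPTL3 similarly overstate its active form by counting apparently inactive single chains too. You would be counting faecal water as rehydration, probably favouring the concentrate, and pairing can't remove an error caused by the treatment.

People can malabsorb concentrated milk drinks after hard exercise, even without known lactose intolerance, and lose enough stool water to cancel the urine saved. Check whether your rats do. Collect faeces promptly after each formula, keeping loose stool out of the urine, and weigh them wet and dry. Subtract that water for each rat, plot the individual differences, and run your paired test on the corrected balances.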